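A molecular biologist naturally assumes that each PCR band represents a transcript. But when long and short splice variants are amplified together, their strands also pair with each other. These looped hybrids can run above both true products and pass for new variants.

DNA chemists meet something similar. Reactions meant to cut at guanine and adenine also cut, for unknown reasons, at the thymine substitute aminoallyl-dU, adding bands that get misassigned. The mechanisms differ, but both procedures manufacture some of what they display.

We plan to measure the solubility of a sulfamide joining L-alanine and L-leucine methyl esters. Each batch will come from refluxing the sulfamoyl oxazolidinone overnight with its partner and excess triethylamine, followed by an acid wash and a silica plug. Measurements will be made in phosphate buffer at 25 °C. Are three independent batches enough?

Replicates all pass through the same forcing step, and whatever extra forms it creates will recur in each. Here the reflux corresponds to the thermal cycling, and the α-carbons to the overlooked cutting sites. If they invert, three batches could agree beautifully on the solubility of a mixture.

This route can scramble aspartate and glutamate derivatives even under published conditions, probably by reversible deprotonation. The evidence is thin, and alanine and leucine are only suspects. Before fixing the replicates, examine one crude batch for doubled NMR signals, and integrate them instead of dismissing them as dirt. Better still, heat one ester hydrochloride with 3.3 equivalents of sulfuryl chloride in acetonitrile for 24 hours without base. Combine the resulting sulfamoyl chloride with its partner on ice, add triethylamine last, allow 30 minutes at room temperature, and check that product too.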